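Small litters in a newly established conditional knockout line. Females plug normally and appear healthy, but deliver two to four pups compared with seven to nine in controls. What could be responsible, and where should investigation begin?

My first bet is embryo loss at or soon after implantation if your Cre is active in the uterus. Reduced ovulation or fertilization comes next, followed by inadequate luteal progesterone. Pgr-Cre and Amhr2-Cre also act in the ovary and oviduct, so neither guarantees a uterine cause.

Start by mating five or six knockouts and floxed littermates to proven wild-type males, which removes paternal effects and homozygous embryo lethality. On day 5 (plug is day 1), count implantation sites after intravenous blue dye. Save serum for progesterone, ovaries for counting corpora lutea, and uterus to confirm deletion.

Few corpora lutea point to ovulation. Normal numbers with few sites call for a day 4 flush: missing or delayed embryos suggest fertilization, development or transport problems, whereas a full set of blastocysts implicates receptivity. In that case, also count sites on day 6, since a uterus that responds weakly to progesterone may become receptive late, even with normal serum levels. If sites are normal, examine days 8 and 12 for poor decidualization, crowding and resorption. If those look fine too, count fetuses on day 18, because pups eaten at birth can masquerade as small litters.

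Should progesterone be low, try rescue with 2 mg daily from day 3. If the cause stays unclear, reciprocal embryo transfer separates embryo quality from maternal environment. Meanwhile, stain your existing dams' uteri for implantation scars when you cull them, since more scars than pups indicates loss after implantation, and check a few Cre-only females.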